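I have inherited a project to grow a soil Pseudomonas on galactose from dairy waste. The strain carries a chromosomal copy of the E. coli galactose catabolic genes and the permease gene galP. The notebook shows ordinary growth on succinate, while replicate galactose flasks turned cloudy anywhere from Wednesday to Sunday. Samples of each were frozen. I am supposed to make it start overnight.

More uptake is tempting, but staggered starts could mean mutants are shedding something harmful. I remember that AraE hinders P. taiwanensis with a XylE-containing xylose module, even in single copy under native control, whereas araCBAD suffices. Reports are mixed, so I must check my own system.

I'll streak each frozen sample, retest colonies, and sequence the cassette in prompt growers. If one gene is repeatedly broken, I'll remove it from the unevolved strain. Missense changes call for a deletion to see whether the gene is needed. My rebuild must match the isolates in lag and rate.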